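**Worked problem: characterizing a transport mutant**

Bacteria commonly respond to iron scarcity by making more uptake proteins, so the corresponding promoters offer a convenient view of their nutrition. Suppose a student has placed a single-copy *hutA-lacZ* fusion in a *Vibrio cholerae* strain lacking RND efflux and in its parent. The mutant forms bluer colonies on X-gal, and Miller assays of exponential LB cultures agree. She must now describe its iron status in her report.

At this stage she can report only increased *hutA* expression, with Cpx envelope stress as the leading explanation. In LB, efflux deficiency activates CpxR, which induces *hutA* while other Fur targets remain unchanged. An iron rescue would be ambiguous, since supplementation, like loss of siderophore synthesis, also inactivates Cpx.

The informative design has four strains: the original pair and a *cpxR* deletion of each. She should assay *hutA*, *irgA*, *tonB1*, *vibF* and the Cpx marker *cpxP* under identical conditions. Within each pair, she divides the efflux mutant's Miller units by those of its partner. Parallel cultures given about 130 µM dipyridyl for one hour, with or without equimolar iron, establish that the fusions can sense scarcity.

Fur derepression is supported when several Fur targets remain elevated in the pair lacking CpxR. When *hutA* alone is elevated and the deletion removes the difference, she should credit Cpx and report no evidence of iron limitation in that medium.

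This behavior is documented in a single background. Anyone working with another species should first establish what else regulates the chosen promoters.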